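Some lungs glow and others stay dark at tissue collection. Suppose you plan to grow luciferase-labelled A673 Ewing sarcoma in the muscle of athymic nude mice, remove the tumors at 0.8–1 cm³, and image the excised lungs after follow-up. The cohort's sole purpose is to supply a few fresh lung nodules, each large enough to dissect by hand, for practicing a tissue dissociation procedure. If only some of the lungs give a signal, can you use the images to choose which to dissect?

Yes. Choose the lungs by their signal.

Dark lungs mislead when they are counted as free of metastases. In BALB/c nude mice given A673 cells in muscle, imaging misses microscopic lung lesions in about half of untreated animals, so those lungs are scored on stained sections even when they emit nothing. Outcomes vary from lab to lab, which is why anyone measuring incidence should compare imaging with sections in their own model.

Your cohort exists only to supply nodules that can be cut out by hand. In athymic nudes, large A673 metastases glow in excised lungs. A microscopic deposit would be of no use to you, whatever kept it small, and passing it over changes no result.

Collect the tissue in the usual way:

1. Prepare luciferin, sterile instruments and labelled tubes of cold medium before starting, so that the tissue does not have to wait.
2. Give luciferin at your standard dose and interval, and euthanize the mouse according to your approved protocol.
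3. Remove the lungs promptly, rinse off surface blood, and spread the lobes in a clean dish.
4. Image straight away, because the signal fades after excision. Space the specimens so that light from a bright one does not spill onto its neighbor.
5. Overlay the luminescence on the photograph to locate the bright spots in each lobe.
6. Find the corresponding nodules under a dissecting microscope, cut them out, and trim away the surrounding lung.
7. Put each nodule in cold medium and record the mouse and lobe it came from. Record dark lungs as not selected, and dispose of them as usual.
8. Take the nodules to the bench and begin the dissociation while they are fresh.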